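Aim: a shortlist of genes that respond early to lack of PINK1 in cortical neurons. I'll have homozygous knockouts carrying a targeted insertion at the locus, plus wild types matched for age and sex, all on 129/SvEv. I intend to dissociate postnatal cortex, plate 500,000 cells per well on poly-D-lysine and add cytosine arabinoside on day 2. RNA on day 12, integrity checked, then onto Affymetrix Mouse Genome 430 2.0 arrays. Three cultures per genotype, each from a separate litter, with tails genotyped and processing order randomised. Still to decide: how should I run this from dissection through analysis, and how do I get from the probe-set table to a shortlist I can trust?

Let's start with what the array assumes. Its short probes largely follow C57BL/6 sequence, so some will bind 129 transcripts poorly. Both our groups share those mismatches, so we lose a little sensitivity without creating differences, provided the targeted stem cells were also 129/SvEv.

We also assume that the genotypes differ only in PINK1, but one carries an insertion. A retained cassette can disturb neighbours, usually within roughly tens to hundreds of kilobases. Effects across several megabases are much less likely. This could contribute a few convincing false hits, but we can recognise candidates by position, and it won't undermine the genome-wide comparison.

Finally, postnatal cortex brings more glia than embryonic cortex. Cytosine arabinoside limits them, and marker checks will reveal any imbalance large enough to matter.

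So we can proceed. We dissect both genotypes in parallel at postnatal day 0–1, dissociate with papain, and grow in Neurobasal/B27 with identical cytosine arabinoside exposure and feeding. We harvest on day 12, require RNA integrity of about 8 or better, and hybridise together. After array quality checks and RMA normalisation, we remove unexpressed or ambiguous probe sets and run limma with litter as the replicate. We confirm reduced Pink1 signal and comparable neuronal, glial and sex markers. We then rank by false discovery rate, effect size and agreement between probe sets, expecting modest changes. Hits within about 3 Mb of Pink1 on chromosome 4 get flagged, and need rescue or independent knockdown before we credit them to PINK1. The leading remaining genes go to qPCR in fresh litters.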